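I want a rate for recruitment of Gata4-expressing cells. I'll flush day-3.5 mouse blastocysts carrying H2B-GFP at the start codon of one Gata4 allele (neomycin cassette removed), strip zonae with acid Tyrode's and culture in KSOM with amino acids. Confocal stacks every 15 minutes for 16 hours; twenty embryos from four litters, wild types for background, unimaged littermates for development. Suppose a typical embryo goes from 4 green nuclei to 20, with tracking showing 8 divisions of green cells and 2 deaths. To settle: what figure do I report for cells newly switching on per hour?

I need to separate new expression from changes in the number of cells that were already green. The net gain is 16 nuclei. Each of the 8 divisions adds one, and the 2 deaths remove two, so new appearances number 20 − 4 − 8 + 2 = 10.

Could the reporter mislead me? H2B-GFP is stable and may outlast GATA4 protein, so a green cell need not still be expressing it. That would matter for counting cells switching off, but I am counting first appearances, and persistence helps me follow daughters without scoring them twice. GFP also needs time to accumulate and mature, roughly an hour to a few hours. This delays detection, but should change the average little unless recruitment is sharply concentrated at either end of the recording. Stacks every 15 minutes should be frequent enough to distinguish divisions from new appearances.

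I would report 10 cells in 16 hours, or about 0.63 cells per embryo per hour, described as the mean rate at which cells become detectably Gata4-reporter-positive in culture, corrected for division and death. For the final figure, do the same calculation for each embryo and average the rates.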